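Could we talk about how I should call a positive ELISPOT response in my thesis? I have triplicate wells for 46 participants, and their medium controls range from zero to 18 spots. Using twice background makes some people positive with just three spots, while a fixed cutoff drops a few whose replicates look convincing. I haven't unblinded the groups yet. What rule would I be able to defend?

I'd require a minimum spot difference and a fold increase together. The minimum stops three spots counting as a response, while the ratio protects you when background is high. There is no universal rule, so your strongest defense is fixing yours while still blinded.

Assuming about 200,000 cells per well, I'd call a response positive when it meets all of these conditions:

1. The sample passes quality control, with a working positive control and at least two readable wells per condition. A background of 18 is highish, but I wouldn't exclude it unless your protocol already requires that.
2. The antigen mean exceeds the medium mean by at least 10 spots per well, equivalent to the commonly used 50 per million cells.
3. The antigen mean is at least twice the medium mean.
4. At least two wells individually reach both thresholds, so that one outlier cannot decide the call.

A participant with a background of 1 then needs a mean of 11 spots, while one with a background of 18 needs 36.

Some of your convincing low responders may still miss out. Report them as borderline, and run a sensitivity analysis with a minimum difference of five spots. If weak responses are central to your question, the better primary rule is the distribution-free resampling (DFR) method of Moodie and colleagues, which uses the individual replicates and adjusts for multiple antigens. Its power is limited with only three control wells, so use six on future plates. I'd avoid t tests on such small counts.

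Before unblinding, check your cutoff against any known negative samples, then email your supervisor the rule, exclusions and sensitivity analysis so that you have a dated record. Compare the groups on background-subtracted counts as well, including nonresponders, for example with a Mann-Whitney test for two groups. If those analyses agree, you can show an examiner that your conclusion doesn't depend on where you drew the line.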